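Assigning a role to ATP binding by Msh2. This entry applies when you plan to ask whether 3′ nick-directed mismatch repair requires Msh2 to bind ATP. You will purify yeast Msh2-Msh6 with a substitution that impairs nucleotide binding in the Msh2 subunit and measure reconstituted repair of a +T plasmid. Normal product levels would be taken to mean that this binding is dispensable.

1. Match total KCl between mutant and wild type, because protein stocks add salt.
2. Compare repair at 100 and 140 mM. Msh2-Msh6-S1036P looks normal at the first but defective at the second, where wild type works. This lone precedent may not apply to your mutant, so check.
3. Measure nicking at both concentrations, because S1036P's Mlh1-Pms1 activation defect also hides at 100 mM.
4. Report a mutant-only drop at 140 mM as salt-sensitive. If everything matches, conclude only that normal Msh2 ATP binding is unnecessary under those stated conditions.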